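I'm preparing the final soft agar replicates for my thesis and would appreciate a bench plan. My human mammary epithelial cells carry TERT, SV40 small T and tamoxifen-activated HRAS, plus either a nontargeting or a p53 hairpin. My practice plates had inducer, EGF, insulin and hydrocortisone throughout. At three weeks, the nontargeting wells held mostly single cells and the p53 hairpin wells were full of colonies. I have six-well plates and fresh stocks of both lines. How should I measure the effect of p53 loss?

Keep using complete medium from the day of plating, and replicate the assay as you ran it. In this cell system, a steady supply of EGF, insulin and hydrocortisone sometimes lets p53-intact cells form enough colonies to obscure a knockdown effect. The remedy then is to induce RAS without those supplements for the first three days in agar. Your nontargeting cells mostly stayed single with all three present, so you have no such background to remove.

1. Expand both lines in complete medium without inducer, matching passage and confluence. Confirm p53 knockdown, and check RAS activation in a separate induced dish.
2. Pour a 0.6% agar base in complete medium and let it set. Include inducer for the test wells and vehicle for the uninduced wells.
3. Prepare single-cell suspensions and count viable cells. Check for clumps, which could later be mistaken for colonies.
4. Seed equal numbers in 0.35% agar in complete medium, at the density you used for practice. Let the agar cool enough to avoid harming the cells, and match the inducer or vehicle to the base.
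5. Once it sets, add a matching overlay of complete medium. Keep all volumes the same between wells.
6. Feed every two to three days with complete medium and fresh inducer or vehicle.
7. At about three weeks, count colonies with the labels concealed, using a size cutoff chosen beforehand.
8. Calculate colony-forming efficiency as colonies ÷ viable cells seeded × 100. Perform at least three independent experiments, averaging replicate wells within each before comparing the lines.

Show the uninduced wells next to the induced ones so that readers can judge the dependence on RAS. If the replicates agree with your practice plates, report that p53 knockdown increases colony formation in complete medium, and list the supplement concentrations in your methods.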